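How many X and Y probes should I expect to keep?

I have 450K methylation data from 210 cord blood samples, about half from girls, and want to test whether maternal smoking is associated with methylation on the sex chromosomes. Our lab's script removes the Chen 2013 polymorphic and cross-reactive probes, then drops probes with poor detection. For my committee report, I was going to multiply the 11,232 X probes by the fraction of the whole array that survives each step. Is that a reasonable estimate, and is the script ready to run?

Best answer: Applying the array-wide fraction is the common shortcut, but it assumes that each list covers X as it covers the autosomes. The Chen 2013 polymorphic list flags no X or Y probes. You could report over a thousand X exclusions at a step that makes none, while genotype effects stay in your data. Its cross-reactive companion does cover both chromosomes, so a combined total hides the gap.

1. Count first, as this matters most. Join each list separately to the manifest by probe ID and tally unique probes per chromosome. Zero on X means missing coverage. Zero to nine on Y is usual and may be accurate.

2. Use a recent polymorphism annotation with demonstrated X entries, such as one based on dbSNP 147, ideally considering each probe's last five bases and extension site. At minor allele frequencies above 1%, expect to lose roughly 150–180 X probes. Lists define polymorphism differently, so this does not establish how many are truly affected. If your families come from underrepresented populations, also inspect fluorescence intensities for genetic artifacts.

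3. Check and apply the cross-reactive list on its own. Expect about 800–1,300 X probes and 115–175 Y probes.

4. Judge Y detection p-values and variability only in babies carrying a Y. The others measure background, and pooling them can discard most Y probes. Bead counts and X detection need no such split.

5. If you later infer X inactivation from promoters, consider excluding repeats and cancer-testis gene promoters, the latter being typically methylated regardless of inactivation. Check alignment specificity for hits in retained repeats or the X-transposed region.

6. Give your committee actual losses by chromosome at every step, with each list's reference version and frequency threshold. Investigate unexpected zeros or near-total losses. If you keep only the old list, state that X remains unfiltered for polymorphisms.

Your autosomal filtering can stay as it is.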